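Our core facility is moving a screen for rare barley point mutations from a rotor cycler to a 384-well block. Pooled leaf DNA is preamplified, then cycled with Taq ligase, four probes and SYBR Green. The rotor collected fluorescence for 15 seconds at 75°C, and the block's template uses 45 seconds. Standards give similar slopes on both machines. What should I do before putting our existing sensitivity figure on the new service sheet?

Find out how briefly the block can hold while still reading every well reliably, and start there. In real-time ligase chain reaction, acquisition seems to act as another ligation period, even above the probes' melting temperatures. Wrongly joined probes become templates and bring wild-type curves forward. As little as ten additional seconds can cost about threefold in sensitivity, and matching slopes will not expose the loss.

Compare that minimum with a slightly longer hold, because an unstable read adds scatter. At both settings, spread about 25 wild-type samples across the plate with your standards. Fit Ct = a + b × log10(frequency), where Ct is the threshold cycle. From the wild-type mean m and standard deviation s, the detection limit is 10^((m − 3s − a)/b). Replace 3 with 10 for quantification.

Check too that each strand has one probe melting near 65–67°C and one near 69–70°C, since four long probes encourage background.

There is little evidence on how large the effect is across instruments. Advertise only limits measured on the block with its final timing.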